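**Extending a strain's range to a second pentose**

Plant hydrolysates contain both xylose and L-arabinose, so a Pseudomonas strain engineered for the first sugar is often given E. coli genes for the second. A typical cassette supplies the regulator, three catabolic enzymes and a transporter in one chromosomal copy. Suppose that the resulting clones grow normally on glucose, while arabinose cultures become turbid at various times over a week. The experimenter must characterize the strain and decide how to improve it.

A rate fitted to these curves may credit the construct with the growth of its mutants. Late, uneven takeoff should prompt a search for a harmful or overactive component before any increase in transport or expression. In P. taiwanensis with a XylE-containing xylose isomerase module, araE can be harmful despite single-copy integration and native regulation, whereas araCBAD alone supports good growth. Glucose controls miss the defect.

Begin by building a version with only araC, araBAD and their divergent promoter region. Compare independent clones of both designs, recording lag separately from the slope of ln(OD) against time.

Next, purify colonies from separate late cultures, retest them, and sequence their cassettes. Recurrent stops or frameshifts mark a gene for removal. Missense changes call for a deletion test, because the function may still be required. Recreate the change in the unevolved parent, and accept it only when lag and rate both match the isolates.

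Laboratories differ in their findings, so verify the effect in each host. If the minimal cassette fails, particularly at low sugar concentrations, try graded, weak transporter expression.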